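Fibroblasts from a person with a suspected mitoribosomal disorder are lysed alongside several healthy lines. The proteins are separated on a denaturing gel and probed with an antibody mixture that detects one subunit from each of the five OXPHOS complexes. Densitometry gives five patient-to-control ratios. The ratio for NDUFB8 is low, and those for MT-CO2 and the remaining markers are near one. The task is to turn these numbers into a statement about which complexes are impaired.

The natural first move is to equate each band with its complex and conclude that only complex I is impaired. Consider, though, how a band arises.

At steady state, a protein's amount is P = s/k, where s is its synthesis rate and k is its rate constant for loss. The blot therefore reports the patient-to-control ratio of s/k. Nothing in that ratio requires the protein to sit in a working enzyme, which also needs partner subunits and cofactors.

A normal MT-CO2 ratio is thus compatible with complex IV deficiency, and this combination can occur even in fatal mitoribosomal disease. Residual synthesis might sustain a long-lived protein, although that explanation is untested and the frequency is unknown.

The missing quantities dictate the procedure. To assess the partners, probe nuclear-encoded COX4 on a separate membrane. To assess function, assay enzyme activity. To assess synthesis itself, use pulse labeling.

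Activity below the reference range establishes deficiency, and consistently low COX4 establishes reduced abundance. Complex IV counts as spared only when activity and several subunits are all normal.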